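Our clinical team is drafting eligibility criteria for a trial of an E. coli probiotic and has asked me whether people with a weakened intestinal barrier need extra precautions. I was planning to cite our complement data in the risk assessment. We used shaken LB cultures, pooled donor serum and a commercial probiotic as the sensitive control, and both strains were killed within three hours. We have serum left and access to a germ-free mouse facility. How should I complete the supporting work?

Before anyone bases eligibility on those data, test cells grown in minimal medium. A strain killed after growth in LB can multiply in serum after growth in M9 glucose, and your commercial control could switch too.

1. Wash starters of your strain and of sensitive and resistant controls. Dilute each 1:100 into LB and into M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Omit iron, yeast extract and casamino acids, and add only required supplements.

2. Grow them at 37°C for 16–24 hours, using growth curves to match phase.

3. Wash twice in PBS and adjust to about 10⁶ CFU/mL in PBS with calcium and magnesium. Calibrate optical density for each strain and medium. Proceed promptly, without recovery in rich broth.

4. Use your mouse facility to obtain gut-grown cells. Colonize germ-free mice with your strain alone for five days, suspend fresh feces, remove debris with a slow spin, and wash and dilute the bacteria. Do not culture them, because that may erase the state you want to measure.

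5. Combine one part of each preparation with nine parts normal or heat-inactivated serum from a single pool. Count colonies at zero, one and three hours.

6. Calculate F = CFU(t)/CFU(0), leaving it uncapped. Values below one mean killing, those near one mean persistence, and larger ones mean replication. Complement's contribution is log₁₀(F in inactivated serum/F in normal serum).

7. Repeat on separate days and verify the controls in both media. Report every condition, and base the risk assessment on the highest survival in normal serum.

Expect the fecal cells to resemble the M9 cultures, but check, because the evidence covers few strains in mice lacking other microbes. If either preparation persists or grows, tell the clinicians that they cannot count on complement killing. That flags a hazard, though it does not show that the strain escapes the gut or causes disease.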